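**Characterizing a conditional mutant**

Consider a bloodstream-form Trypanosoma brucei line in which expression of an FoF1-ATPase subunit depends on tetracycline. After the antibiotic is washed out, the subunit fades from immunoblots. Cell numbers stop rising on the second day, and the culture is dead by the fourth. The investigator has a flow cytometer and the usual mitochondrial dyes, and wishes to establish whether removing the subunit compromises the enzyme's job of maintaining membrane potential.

Most workers would begin with TMRE staining of live cells, and here that is the correct choice.

The dye misleads when depletion is partial. Surplus enzyme then sustains both potential and growth, and the defect is better revealed by increased sensitivity to carboxyatractyloside, an inhibitor of the ADP/ATP carrier. This culture, however, arrests and dies, so there is no healthy appearance to see past. A drug-sensitivity comparison also requires continued growth and would be uninterpretable in cells already dying.

Sample at intervals over the first two days, beginning well before arrest. Stain equal numbers of cells grown with and without tetracycline under identical conditions, and include an FCCP-treated sample to define the depolarized background. Exclude dead cells, subtract that background, and express median fluorescence as a fraction of the control. Take parallel samples for blue native immunoblots.

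A fall in potential that accompanies loss of the complex and precedes death supports a direct role for the subunit. A fall seen only in late samples is weak evidence, because dying cells depolarize for many reasons.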